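Whenever living cells manufacture your signal, a treatment has two ways to change it. It can alter the process you care about, or the manufacturing.

Take a dye that cells turn fluorescent, commonly used to estimate their number. Give hormone-deprived prostate cancer cells an anti-androgen drug, and fluorescence can increase while cell number stands still or slips. Each cell seems to process more dye. You discover the discrepancy by measuring DNA as well.

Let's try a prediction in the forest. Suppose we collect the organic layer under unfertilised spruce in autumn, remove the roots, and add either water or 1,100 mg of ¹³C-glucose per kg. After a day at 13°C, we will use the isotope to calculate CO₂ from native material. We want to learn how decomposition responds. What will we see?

Our fluorescence is native CO₂, our cell number is decomposition, and dye processing is respiration. The drug apparently boosts its reporting step, but sugar probably does the reverse, sparing native carbon from being burned while microbes go on extracting nitrogen from organic matter. So we may well see less native CO₂, and be tempted to announce that decomposition has slowed.

What no analogy could tell you is that gross nitrogen mineralisation can increase severalfold at the same time. That finding comes from one spruce site, but it means gas alone may give the wrong direction. So set up companion jars with ¹⁵N-ammonium, just 3 mg N per kg, because more can dampen the response. Extract at 0, 4 and 24 hours, and calculate gross production by pool dilution. Put both fluxes beside their controls, and if carbon goes down while nitrogen goes up, call it decoupling.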